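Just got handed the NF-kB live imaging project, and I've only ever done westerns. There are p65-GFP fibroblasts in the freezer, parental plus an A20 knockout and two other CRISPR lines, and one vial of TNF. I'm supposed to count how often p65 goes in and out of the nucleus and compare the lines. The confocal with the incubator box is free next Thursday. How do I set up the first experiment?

Make Thursday a pilot with parental and A20 knockout cells, each with TNF or vehicle, adding the other lines if you can image them fast enough. Plan to measure time spent in the nucleus as well as counting entries. A20 helps shut signaling off, so the knockout may hold p65 in the nucleus and score few cycles despite responding more strongly.

Thaw all four lines now. Reconstitute the TNF according to its datasheet, with carrier such as 0.1% BSA, and freeze single-use aliquots at -80°C. On Wednesday, seed an eight-well glass-bottom chamber with about 10,000 to 20,000 cells per well, aiming for 60% confluence.

On Thursday, switch to phenol red-free medium with your usual serum and about 50 to 100 ng/mL Hoechst 33342 to mark nuclei. Prewarm the box for two hours, then let the cells settle for 30 minutes at 37°C with humidified 5% CO2. Use a 20x objective, hardware autofocus, a wide pinhole and low laser power, keeping settings identical and avoiding saturation, as with a western. Image three fields per well every three minutes, aiming for at least 50 cells per condition.

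Record 30 minutes of baseline, add TNF to a final 10 ng/mL, and continue for six hours. Gently adding 50 µL of warm 5x TNF to 200 µL helps it mix. Expect parental nuclei to peak at 15 to 30 minutes, often with weaker peaks roughly every 90 to 120 minutes.

Track nuclei with TrackMate in Fiji and plot each cell's nuclear-to-cytoplasmic GFP ratio. Compare peak count, first peak height and time above a fixed threshold, using cells of similar brightness because p65 levels affect the dynamics. The full comparison needs three separate days.

If vehicle cells round up, reduce the light and check CO2. Before Thursday, try TNF on a spare parental well for 30 minutes under any fluorescence microscope, so a dead vial doesn't cost you the booking.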